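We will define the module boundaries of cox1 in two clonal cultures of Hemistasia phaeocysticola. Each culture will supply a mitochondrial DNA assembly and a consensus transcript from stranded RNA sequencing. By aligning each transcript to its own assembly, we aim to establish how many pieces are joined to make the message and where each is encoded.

Standard alignment penalises clustered A-to-I and C-to-U edits, so an unmatched stretch may be a neighbour's edited end. Before adding any module, we will extend both neighbours into their genomic flanks in transcript orientation. Scoring will accept genome-to-cDNA changes of A to G and C to T, and up to about 50 Ts representing uridines appended upstream. Many shuffled flanks will be scored identically. We will merge a stretch only when its real flank clearly outperforms them. All other stretches will stay unassigned and enter an equally tolerant search of every contig and raw DNA read.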